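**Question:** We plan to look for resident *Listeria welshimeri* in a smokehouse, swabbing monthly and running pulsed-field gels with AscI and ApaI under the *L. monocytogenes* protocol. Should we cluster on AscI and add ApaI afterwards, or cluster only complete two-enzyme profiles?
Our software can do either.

**Best answer:** Take the first route. The second makes a test designed for another species a condition of entry, and such conditions can shut out a whole class of real cases. Counting fishing trips only from positions logged in port similarly misses every call made with a silent transmitter.

Your silent cases would be clones that ApaI can't type, so you would underestimate persistence. I only suspect this for *L. welshimeri*, but in *L. innocua* even dominant residents can give good AscI patterns and nothing usable with ApaI.

Keep every good AscI pattern. Repeat ApaI failures once from a fresh plug, beside a control that ApaI cuts. If the control and that plug's AscI digest work, record a second failure as part of the pulsotype. Then check whether failures follow AscI types across runs, which would suggest a strain property.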